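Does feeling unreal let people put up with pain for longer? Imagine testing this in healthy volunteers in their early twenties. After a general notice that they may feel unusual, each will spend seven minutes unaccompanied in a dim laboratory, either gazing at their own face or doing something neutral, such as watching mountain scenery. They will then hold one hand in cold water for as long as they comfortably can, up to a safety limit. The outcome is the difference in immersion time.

Suppose, for simplicity, that each added point of depersonalization/derealization (DPDR) adds b seconds of tolerance, and that the activities affect tolerance in no other way. If DPDR rises by m with the mirror and by c with the control, then:

Expected difference in immersion time = b × (m − c).

The experiment can reveal b only when m clearly exceeds c. If c were half of m, the difference would halve, and about four times as many volunteers would be needed for equal power.

Scenery looks as though it should make c zero. In this setting it does not, because it raises DPDR in average and high trait dissociators. Recruiting only low dissociators is no escape. They show no detectable rise with video, but the mirror does not reliably move them either. What is needed is an activity that keeps c small in the people who respond, and factual reading yields no detectable DPDR rise at any trait level.

The procedure follows from this.

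1. Have controls read an article, perhaps on cathedral architecture, with the same room, light, notice and duration.
2. Score trait dissociation on an earlier day, so the session cannot influence it.
3. Measure DPDR and absorption separately, before and after the activity, in both arms. Video raises absorption at all trait levels and reading raises it in average and high dissociators, so neither is a zero for absorption.
4. Recruit enough people to estimate c at each trait level, and confirm that m exceeds c, including among high dissociators.
5. Before the main run, pilot mirror, video and reading with enough average and high dissociators to see a rise. If both controls raise DPDR, revisit the room and notice. If only the mirror raises it, and clearly, video may serve.

If video raises DPDR more than reading, or the pilot leaves the matter open, run the cold-water test with reading as the control.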